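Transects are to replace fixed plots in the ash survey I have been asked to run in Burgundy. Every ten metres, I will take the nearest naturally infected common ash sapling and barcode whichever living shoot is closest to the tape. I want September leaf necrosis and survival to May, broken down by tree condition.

My records will come from whatever grows near the tape, which on badly damaged saplings includes vigorous collar sprouts. Common ash shoots exceeding 20 leaves have less necrosis and much lower mortality by the next growing season, although the supporting comparison is small and unmatched. Pooling could therefore flatter my worst trees.

I will barcode two lower-branch terminal shoots instead, count their leaves and judge condition from the crown. Any exceeding 20 leaves will stay outside my main analysis, reported as exclusions with their share, necrosis and mortality.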